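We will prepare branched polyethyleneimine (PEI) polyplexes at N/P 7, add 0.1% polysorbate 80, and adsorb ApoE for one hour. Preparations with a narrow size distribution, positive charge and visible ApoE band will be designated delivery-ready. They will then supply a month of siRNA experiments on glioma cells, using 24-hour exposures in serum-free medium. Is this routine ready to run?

Reviewer's comment: Most readers will worry about serum proteins displacing the ApoE, but your medium contains no serum. My concern is that a functional label is awarded on structural evidence. Such evidence shows that some conditions for success are met, and stays favourable when an unexamined one is not. Microbiologists overcount active enzymes this way when they score every in-frame version of a gene as working, although a single added amino acid can inexplicably eliminate activity.

Your three criteria amount to checking the reading frame, with delivery left unassayed. They will overstate the number of working preparations, and you could spend the month interpreting cells that received almost no siRNA.

Please revise before starting. Polysorbate 80 is an established anchor for ApoE on solid nanoparticles, but on these polyplexes it brings uptake down to that of naked siRNA. Size and charge remain acceptable, and ApoE binding actually rises. Disassembly in medium is suspected but not demonstrated. Lowering the dose is no clear solution, since that destabilizes PEI polyplexes even in buffer.

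Remove the surfactant altogether. After 30 minutes of complexation, add ApoE to 12.5 µg/mL for an hour at room temperature. Qualify the preparation by uptake and knockdown against uncoated polyplexes and free siRNA. Budget for only a slight uptake improvement with PEI, and consider a hydrophobic polymer, which retains ApoE better and gains more.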